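A hasty reader of a mouse brain tracing experiment might assume that every cortical neuron left unmarked by tracer placed in a descending pathway projects within the forebrain instead. But small injections miss the earliest-born neurons, and assigning these by default can reverse the apparent birth order of the two classes.

A label that works well in one part of a population may barely touch another, so its absence does not establish identity.

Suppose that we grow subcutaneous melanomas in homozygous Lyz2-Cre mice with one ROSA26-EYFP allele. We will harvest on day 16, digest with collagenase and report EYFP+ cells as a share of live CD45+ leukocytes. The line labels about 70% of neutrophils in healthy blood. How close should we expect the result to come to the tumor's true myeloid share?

EYFP is our tracer, and dark myeloid cells, like the missed neurons, would be filed in the wrong class. Expect an underestimate, possibly much larger than blood suggests.

In mammary tumors, this genotype can label only about 20% of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells. Results differ between laboratories, and for melanoma this is only a suspicion. Unlike the tracer's gap, this one has no known cause, and a second Cre copy cannot be relied on to close it. Check as follows.

1. On day 16, gate each myeloid population by surface markers.
2. Measure its EYFP+ fraction against a Cre-negative melanoma-bearing control.
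3. Run blood and lung from the same mice. Nearly complete alveolar macrophage labeling confirms that driver and reporter work.
4. Report the myeloid share from surface markers, and list labeled fractions separately.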